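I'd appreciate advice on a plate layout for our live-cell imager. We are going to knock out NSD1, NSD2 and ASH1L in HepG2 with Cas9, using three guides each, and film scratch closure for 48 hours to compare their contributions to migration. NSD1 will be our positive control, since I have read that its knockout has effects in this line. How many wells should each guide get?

Your positive control may be missing from the cells. NSD1 transcript in HepG2 reaches only about 1% of TBP at most, so slower closure would probably reflect off-target editing or noise. Why knockout effects have been reported remains unresolved.

Before assigning wells, run RT-qPCR and westerns for all three enzymes on your own culture and a known expressing line. NSD1 stays if you see a correctly sized band that is lost on depletion. Otherwise, choose another positive control and share those wells among the targets you can detect.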